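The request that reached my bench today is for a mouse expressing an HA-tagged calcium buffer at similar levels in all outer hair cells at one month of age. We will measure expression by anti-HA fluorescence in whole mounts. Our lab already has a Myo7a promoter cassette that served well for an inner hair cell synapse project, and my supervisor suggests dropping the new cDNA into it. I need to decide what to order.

Success in inner hair cells tells me little about this target. The cassette reproduces canonical Myo7a, which is plentiful there but low in apical outer hair cells and virtually missing from basal ones. Those still stain for MYO7A, apparently because a second start site supplies another isoform. Would waiting a month let them catch up? No, the canonical gradient is still present at day 30. The cassette has to go.

I will order the cDNA in a CAG backbone, downstream of a floxed stop and upstream of polyA. Atoh1-Cre would turn it on early. Because we work at one month, the postnatal onset of Myo15-Cre or a prestin driver should also be acceptable, and prestin would suit an outer hair cell project. I have no direct comparison to choose by, so our own tissue must settle it.

I will stain month-old cochleae for HA and MYO6, keep exposure constant, and calculate the positive fraction and HA-to-MYO6 ratio by turn and hair cell type. I want outer hair cell values that hold steady from apex to base.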